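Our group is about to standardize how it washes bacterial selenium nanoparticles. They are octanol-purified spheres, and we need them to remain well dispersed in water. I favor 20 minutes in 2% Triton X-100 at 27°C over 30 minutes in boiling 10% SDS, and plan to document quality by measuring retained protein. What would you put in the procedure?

Add a direct aggregation measurement. Triton usually spares protein and removes less cap than boiling SDS, yet can produce more clumping. SDS results differ from lab to lab, with no known explanation: one strain can give unchanged diameters or stepwise increases with cap loss.

Test untreated particles alongside water-only, Triton and SDS portions given matching rinses. Measure size, polydispersity and zeta potential, verify clumps by electron microscopy, and independently quantify protein, carbohydrate and lipid. Should the water control grow, revise pelleting and resuspension first. Adopt a detergent only if it leaves stability no worse than water does.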